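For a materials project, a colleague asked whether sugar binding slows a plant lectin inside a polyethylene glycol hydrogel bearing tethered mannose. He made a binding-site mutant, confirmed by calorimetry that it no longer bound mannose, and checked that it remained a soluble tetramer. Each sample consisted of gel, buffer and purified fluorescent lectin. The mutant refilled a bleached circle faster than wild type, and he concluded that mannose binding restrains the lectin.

The natural first move is to compare recovery times directly, and here that is right. In cells, a properly assembled mutant can speed up because it has also lost a slow partner, so partner binding needs checking. These samples contain no cellular partners to lose, and he has verified the binding defect in his own protein. He should normalize the background-corrected curves to their prebleach values and calculate apparent diffusion as 0.22w²/t½, using the circle's radius w and the half-recovery time t½. His conclusion stands for this gel.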